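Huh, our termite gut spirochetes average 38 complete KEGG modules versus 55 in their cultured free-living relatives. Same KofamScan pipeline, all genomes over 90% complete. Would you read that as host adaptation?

Not yet. Host adaptation is plausible, but a gap of 17 modules could be substantially technical, even with one pipeline. I'd check three things, in this order:

- Missing genes matter most if yours are MAGs and the relatives are finished genomes. With 92% of genes recovered at random, a module needing eight survives intact only about half the time. Recount at 75% module completeness, then trim the relatives' genomes to match your completeness and fragmentation, and see how much of the gap that reproduces.
- KofamScan can miss divergent proteins, and termite gut lineages are poorly represented in KEGG. Compare the fraction of proteins assigned a KO, and look in the detailed output for missing steps scoring below threshold. If there are many, rerun both groups with anvi-run-kegg-kofams, or cross-check with eggNOG-mapper. Set anvi'o's bit score fraction explicitly to 0.5. It then rescues an unannotated protein only if all its hits with an e-value of at most 1e-5 and at least half the threshold score name the same KO, which screens out ambiguous matches. Rescued proteins may still act on related substrates, so check alignments, domains and neighbouring genes for calls that decide your conclusion.
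- Shared ancestry can look like a habitat effect. If the termite genomes form one clade, you have one evolutionary transition however many you sample. Map the modules onto a core gene tree, and use phylogenetic regression if you have several independent transitions.

The quickest test is to look at the modules that differ. Mostly single missing steps, varying between genomes, suggest incomplete assemblies. The same step missing throughout suggests a divergent or alternative enzyme. Whole pathways consistently absent, with the flanking genes intact on one contig, suggest real loss.

Add Treponema primitia and Treponema azotonutricium (now Leadbettera azotonutricia) as controls, since both are termite gut isolates with finished genomes. If they score near 55, suspect your assemblies or something specific to your lineages. If they score near 38, incompleteness is unlikely to be the main explanation.

I'd write "consistent with host adaptation" if the gap survives and the pattern makes biological sense, such as lost biosynthesis paired with the corresponding transporters. Look for gains too, using dbCAN for glycoside hydrolases, because KEGG modules capture fibre degradation poorly.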